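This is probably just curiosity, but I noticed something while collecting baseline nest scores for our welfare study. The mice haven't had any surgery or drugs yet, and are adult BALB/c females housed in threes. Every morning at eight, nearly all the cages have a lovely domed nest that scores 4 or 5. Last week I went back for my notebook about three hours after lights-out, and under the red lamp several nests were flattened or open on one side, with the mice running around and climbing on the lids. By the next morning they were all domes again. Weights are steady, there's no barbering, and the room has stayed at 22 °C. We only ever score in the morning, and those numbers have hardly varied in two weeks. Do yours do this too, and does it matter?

What you saw is normal mouse behavior, and it doesn't undermine your scores. Three hours after lights-out, mice are busy feeding, climbing and running through the nest, so it gets trampled or pulled open. They rebuild toward the end of the dark phase, ready to sleep through the day. That is why nests are usually scored in the morning, and with steady weights, no barbering and consistent 4s and 5s, you have a good baseline.

It does show how much the score depends on timing, so keep a few things fixed once the study starts:

- Score at the same time relative to lights-on, before handling the mice or disturbing the cage.
- Give the same type and weight of nesting material, and keep the interval between cage change and scoring constant.
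- Schedule procedures at a consistent time, including for controls, since evening dosing or checks can affect the next morning's nest.

Bear in mind that with three mice per cage, the cage is your experimental unit, and one healthy mouse can build a dome that hides a struggling cagemate. Give cagemates the same treatment and keep individual weights and clinical checks alongside the nest scores. There's no need to add night scoring.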